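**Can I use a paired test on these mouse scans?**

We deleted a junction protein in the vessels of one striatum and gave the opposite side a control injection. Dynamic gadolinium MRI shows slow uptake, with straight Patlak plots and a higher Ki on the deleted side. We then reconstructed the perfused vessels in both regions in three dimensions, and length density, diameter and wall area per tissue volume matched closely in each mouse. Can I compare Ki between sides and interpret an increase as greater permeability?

**Best answer**

Yes. Ki approximates permeability times vessel surface area, so the time to worry is when the tissues might contain different amounts of vessel wall. That happens when people compare white matter lesions with normal tissue. They should report plasma volume (vp) and give contrasts with and without it as a covariate. Even then, a difference lost on adjustment may reflect real leakiness, because sparse, wide vessels hold more plasma per unit surface. Reports of vp in lesions and rims conflict, so anyone in that position should check its direction.

Your reconstructions settle the matter, because you measured perfused wall area and it matches. With the same surface on both sides, the ratio of Ki values approximates the ratio of permeabilities. Your slow uptake and straight plots also support using Patlak.

Subtract control Ki from deleted-side Ki for each mouse, check that the differences look roughly normal, and run your paired t-test. Give the mean difference and confidence interval beside the vessel measurements. You have no need for vp as a noisy substitute for surface.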